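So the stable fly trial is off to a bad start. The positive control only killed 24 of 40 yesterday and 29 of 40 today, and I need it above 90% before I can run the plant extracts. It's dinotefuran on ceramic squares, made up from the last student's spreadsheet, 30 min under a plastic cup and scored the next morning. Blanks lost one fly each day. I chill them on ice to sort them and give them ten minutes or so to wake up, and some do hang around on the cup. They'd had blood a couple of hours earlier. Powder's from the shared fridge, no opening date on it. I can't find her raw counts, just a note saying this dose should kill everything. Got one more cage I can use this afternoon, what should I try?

I'd use that cage to try an oil adjuvant with her dose and two higher ones. My best guess is poor pickup, because dinotefuran dried from plain acetone can leave crystals that transfer badly to feet, and a spreadsheet could easily omit the additive. Try MERO (rapeseed oil methyl ester) at about 100 mg/m², which is 0.5 mL of a 2 mg/mL solution in acetone (2,000 ppm) per 100 cm². Neonicotinoids can need more oil on tiles than in bottles, and even then ten or more times the dose. That guidance is borrowed from mosquitoes and may not hold for dinotefuran on stable flies, so the oil needs its own blank.

Before coating, recalculate her dose from the weighing to the treated area, checking units, purity and whether it came from a bottle recipe. Make sure you're using the glazed face too, since bare ceramic soaks up the dose. If her recipe already includes this much oil, those checks and poor contact become the main suspects.

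Make fresh stock, dry the squares for an hour, and run five groups of about 20 flies: her recipe, MERO alone, and MERO with one, five and 25 times her dose. If you have no MERO, compare her dose and 25 times it at both 30 and 60 minutes, plus an acetone blank. For every group, keep chilling brief, allow 30 minutes for recovery, and use a shallow Petri lid so they spend more time on the ceramic. Recent blood can reduce susceptibility, so skip today's meal if they haven't had it, and provide sugar water overnight.

Tomorrow, if her recipe clears 90%, handling or the old solution was probably responsible. If all the dinotefuran groups with added oil pass and hers doesn't, it was pickup, provided the blank stays healthy. If only higher doses pass, her dose is too low for tiles or the powder is weak. Dry dinotefuran is fairly stable, so I'd replace it only if everything fails, and meanwhile use permethrin as the positive control if your colony is susceptible.

Confirm the winner on the next cage, keeping the MERO level fixed, and use the same exposure conditions for the extracts, with matching carrier blanks.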